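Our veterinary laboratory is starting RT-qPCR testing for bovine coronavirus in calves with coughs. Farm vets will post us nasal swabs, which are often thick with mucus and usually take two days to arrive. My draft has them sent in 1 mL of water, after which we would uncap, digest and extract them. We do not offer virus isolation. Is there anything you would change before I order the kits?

Move the digestion enzyme into the kit, so that each swab lands in 1 mL of nuclease-free water containing 0.4 mg/mL proteinase K. That takes 20 µL of 20 mg/mL stock per tube. Under your draft, RNases in the mucus get a two-day head start. Protease present from collection probably destroys them, and it spares you opening untreated samples.

The diluted enzyme needs neither buffer nor a refrigerator, so practices can shelve the kits indoors for about a fortnight. Within three days of swabbing, give the sealed tubes 30 minutes at 37°C and 30 minutes at 75°C, then extract. Keep your infectious-sample precautions until that heating is validated.

This rests on sparse evidence from human nasal material, and calf mucus or a hot van could behave differently. Add intact control virus to new and aged kits, with and without pooled negative calf mucus, at a moderate level and near the detection limit. Compare Cq after zero, one and three days at your worst postal temperature against an RNA stabilizer reference. Then confirm with paired calf swabs.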